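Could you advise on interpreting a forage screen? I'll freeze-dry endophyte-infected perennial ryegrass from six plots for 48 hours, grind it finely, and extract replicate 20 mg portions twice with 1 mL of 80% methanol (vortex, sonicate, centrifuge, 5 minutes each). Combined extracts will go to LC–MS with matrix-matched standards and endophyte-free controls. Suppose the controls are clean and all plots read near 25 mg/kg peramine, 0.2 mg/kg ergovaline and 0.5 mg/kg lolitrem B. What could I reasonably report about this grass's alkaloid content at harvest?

Matrix-matched standards correct for ion suppression but not for alkaloid left in the pellet, so it is worth considering whether two short extractions suffice. Finely ground, freeze-dried tissue has short diffusion distances, and each round uses 50 mL of solvent per gram, with sonication. If the pellet holds roughly 0.1 mL, only about 1% of the dissolved alkaloid remains after two rounds. Even lolitrem B, the least polar, amounts to only about 10 ng in 2 mL, far too little for solubility to be limiting. Modest losses are possible, but a severalfold underestimate is unlikely. Freeze-drying preserves these compounds well, and the clean controls support assigning the peaks to the endophyte.

You can reasonably report that the sampled herbage from all six plots contained approximately 25 mg/kg peramine, 0.2 mg/kg ergovaline and 0.5 mg/kg lolitrem B at harvest, on a dry-matter basis, with none detected in endophyte-free grass. Give the method, harvest date, cutting height and quantification limits, along with the mean and spread across the six plots.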